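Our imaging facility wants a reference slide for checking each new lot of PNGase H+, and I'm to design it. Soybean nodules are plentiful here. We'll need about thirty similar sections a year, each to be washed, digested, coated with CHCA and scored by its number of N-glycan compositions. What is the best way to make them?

A reagent test is only informative if the test material keeps its substrate and presents it. Otherwise, processing losses get blamed on the reagent. Cryosections would be quickest, but from nodules they can score zero, probably because uncrosslinked glycoproteins dissolve away or become unreachable when dehydrated. I would be rejecting good enzyme.

The reference should therefore be formalin-fixed and paraffin-embedded, the default for plant N-glycan imaging. I'll fix for 24 hours in 10% formalin, embed, and take serial 7 µm sections. The instructions will say to dewax, rehydrate, steam for 30 minutes in citraconic buffer near pH 3, and dry at once. They must forbid the water exchange familiar from PNGase F, because our enzyme wants roughly pH 2.6. Reports from elsewhere conflict, so I'll compare paraffin and frozen sections using a trusted lot before setting a pass mark.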